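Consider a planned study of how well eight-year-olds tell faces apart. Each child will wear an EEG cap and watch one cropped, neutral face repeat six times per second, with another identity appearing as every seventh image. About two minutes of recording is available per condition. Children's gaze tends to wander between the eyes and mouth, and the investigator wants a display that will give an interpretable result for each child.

Most people would first shrink the faces to about 3°, hoping to make gaze irrelevant. In young adults viewing such faces at 6 Hz, this weakens the identity response, and most reach significance at some fixation positions but not others. The base response almost always remains significant, so the recording looks sound while the observer looks impaired. Children probably face the same risk, although the size they need may differ.

Start with faces 7–12° tall, since adult detection levels off near 6.7°. Put fixation just below the nasion, at the top of the nose, which is a workable position though not a proven best. Pool occipitotemporal electrodes, sum the first nine harmonics of 6/7 Hz except the seventh, and require z > 1.64 against neighboring bins. Check in a pilot that this detects most children's responses.

If faces below 6.7° are essential, test 8–10 children, interleaving four one-minute trials at that size with four at 8.5°. Keep the small size if amplitudes and individual z-scores are similar. If they are clearly lower, enlarge the faces, or record longer if four trials recover responses that two miss.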